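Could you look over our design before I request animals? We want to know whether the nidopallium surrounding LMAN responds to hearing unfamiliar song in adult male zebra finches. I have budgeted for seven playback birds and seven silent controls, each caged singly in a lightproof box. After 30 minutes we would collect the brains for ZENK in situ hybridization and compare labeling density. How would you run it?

The ZENK in each section will reflect what the bird did during that half hour as well as what it heard. Song can start finches hopping in complete darkness, and hopping induces ZENK around the anterior song nuclei, including your target. Your comparison could come out positive with no auditory response there at all.

Begin by filming about eight males under infrared for matched 30-minute stretches of silence and your song, counting movements blind. If activity is equal, match or adjust for it. If song changes it, divide seven by the fraction that stay still to get your playback group size. Should half stay still, request fourteen, and allow for restless controls too.

Run the experiment in normal waking hours after 2–3 hours of dark settling, with cameras on both groups. No standard stillness threshold exists, so choose one and apply it to every bird before viewing sections. Analyze movers separately.

Call the region hearing-responsive if awake, still listeners exceed still controls. If only movers show the increase, add a movement-only group before naming its function.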